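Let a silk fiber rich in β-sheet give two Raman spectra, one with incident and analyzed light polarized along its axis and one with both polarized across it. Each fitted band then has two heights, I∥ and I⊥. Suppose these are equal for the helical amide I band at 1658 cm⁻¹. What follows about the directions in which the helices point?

The first instinct is to argue that random helices give equal heights, so equal heights mean random helices. To see why that fails, define P = (I∥ − I⊥)/(I∥ + I⊥).

A band's intensity sums its contributors. If contributor k supplies Sₖ = I∥,ₖ + I⊥,ₖ, its difference between polarizations is SₖPₖ. Hence

P = ΣSₖPₖ / ΣSₖ.

This average vanishes when every Pₖ is zero, through disorder or particular tilts, and also when positive and negative terms balance. One zero therefore cannot prove disorder.

Other vibrations have different weights and directional responses, so they need not vanish too. In recluse spider ribbon silk, other helix-associated bands are polarized despite an amide I zero, a possibility to check in other silks. The sum allows either α- and 3₁-helices canceling in amide I or aligned sheets contributing elsewhere, and proves neither.

So calculate P at 1266 and 1416 cm⁻¹ as well, on several fibers, varying neighboring peak numbers and widths. Treat fit-dependent polarization as inconclusive. If those bands stay polarized, conclude that helix orientation is unresolved. Conclude that no alignment is detectable only when all three are near zero.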